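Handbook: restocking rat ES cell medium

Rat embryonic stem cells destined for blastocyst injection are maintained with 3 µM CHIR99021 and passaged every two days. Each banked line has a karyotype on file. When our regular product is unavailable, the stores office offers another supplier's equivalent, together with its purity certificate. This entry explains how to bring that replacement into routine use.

1. Keep working stocks out of the replacement. Despite similar purity, some CHIR99021 can at least double aneuploidy, although how commonly is unknown.
2. Divide a karyotyped vial between both products, so that only the source differs.
3. Passage at least three times, because damage can emerge that quickly.
4. Karyotype roughly 55 spreads from each, because healthy growth can conceal chromosome losses.
5. Calculate the euploidy drop with margin 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is euploid fraction and n is spreads, because counts are noisy.
6. Approve only if drop plus margin is tolerable and euploidy meets our injection threshold, since aneuploidy reduces germline transmission.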